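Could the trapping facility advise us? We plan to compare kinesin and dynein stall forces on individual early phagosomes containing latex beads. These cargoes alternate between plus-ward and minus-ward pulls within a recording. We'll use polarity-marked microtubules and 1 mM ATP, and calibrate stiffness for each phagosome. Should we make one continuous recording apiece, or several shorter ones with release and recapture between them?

Variation in cargo size would ordinarily raise doubts about the forces, but your individual calibrations handle that.

A continuous recording does take every observation from one starting position, and such repeats can agree while missing whatever that position excludes. On small lipid-coated beads, one-way stalls often conceal the opposing motor, probably because the bead can't turn freely. Those beads must be lifted, tumbled with the trap off and retested, with each placement counted as one trial.

That mistake requires one motor type to stay silent throughout the placement. Your early phagosomes already pull in both directions, so both types are available to measure, and reorientation isn't needed to find them.

Go with one continuous recording. Collect several clear stalls each way, calculate plus-ward and minus-ward means for that phagosome, and move to the next.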